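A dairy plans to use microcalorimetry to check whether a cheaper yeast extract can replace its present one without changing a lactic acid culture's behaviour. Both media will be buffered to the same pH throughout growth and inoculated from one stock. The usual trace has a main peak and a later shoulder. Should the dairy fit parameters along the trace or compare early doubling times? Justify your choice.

Model answer: A difference in acidity would be the usual suspect, but the buffering removes it.

The weakness lies in judging equivalence from a summary of unlike components. Those that do not respond obscure those that do, and opposite responses cancel. When inner-ear hair cells are imaged with calcium dye, a persistently bright region, probably holding trapped dye, can hide a real fall elsewhere in the cell.

Here a normal first phase could similarly distract from an altered shoulder. The doubling time also depends on both maximal rate and nutrient affinity. The error would favour equivalence, so the dairy might accept an extract that changes late fermentation. Metal inhibitors can escape notice in this way, although whether an extract does must be tested.

The dairy should fit parameters, because unchanged early growth excludes neither compensation nor a later effect. It should plot heat flow P against cumulative heat H and treat the peak and shoulder as consecutive segments, without resetting H. Each is described by P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is the heat at nutrient exhaustion. The extracts should be called equivalent only if maximal rate r0 and half-saturation constant Hf both agree in each phase.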